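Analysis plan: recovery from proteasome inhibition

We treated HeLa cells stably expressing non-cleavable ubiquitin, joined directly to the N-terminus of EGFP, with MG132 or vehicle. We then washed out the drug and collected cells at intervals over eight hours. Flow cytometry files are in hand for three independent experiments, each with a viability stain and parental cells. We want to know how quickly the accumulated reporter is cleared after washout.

Fluorescence will be the primary measure of reporter abundance. That choice would be unsafe for non-cleavable NEDD8 attached directly to GFP's N-terminus, which is nearly dark in mammalian cells and can accumulate with little change in signal. Such a construct needs a spacer and a check of fluorescence per unit of protein. Our reporter carries ubiquitin, and ubiquitin-GFP fluoresces, so the standard analysis applies.

1. We will select live single cells, using identical gates throughout each experiment.
2. We will subtract the mean fluorescence of parental cells from each sample's mean.
3. At each time point, we will calculate the excess signal as treated minus vehicle, then divide it by the excess at washout.
4. We will plot this fraction against time and estimate when it falls to one half, separately for each experiment.
5. We will report all three estimates with their mean and standard deviation.

Because synthesis continues after washout, we will describe the result as net clearance. The existing construct and flow files are sufficient for this question.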